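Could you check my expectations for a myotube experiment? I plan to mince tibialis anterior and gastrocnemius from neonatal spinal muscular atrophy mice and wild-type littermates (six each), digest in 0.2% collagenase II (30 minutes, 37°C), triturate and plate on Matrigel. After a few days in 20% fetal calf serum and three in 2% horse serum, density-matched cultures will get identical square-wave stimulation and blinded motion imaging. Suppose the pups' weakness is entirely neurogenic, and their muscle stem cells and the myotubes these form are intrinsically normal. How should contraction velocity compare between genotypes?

I first wonder whether nerve input could follow the muscle into the dish. Motor neuron cell bodies lie in the spinal cord, so mincing limb muscle brings only severed axons and terminals, which degenerate well before imaging. The pulses will excite the myotubes directly.

Could the handling preserve the muscle's history another way? Collagenase II contains proteases that clip surface proteins, but these are replaced within days. Mincing and trituration wreck most existing fibres, so I would be imaging newly formed myotubes. Matrigel supplies growth factors and mechanical load, horse serum affects maturation, and stimulation can cause electrolysis, but intrinsically normal cells should respond alike to each.

The digest also releases fibroblasts, which 20% serum expands. If denervated muscle yielded proportionally more, equal cell density could conceal fewer myoblasts. That imbalance would have to be large enough to impair maturation or tether the myotubes, which seems unlikely after brief culture of neonatal muscle rich in myogenic cells. Measuring motion within myotubes also keeps differences in coverage from diluting the velocity.

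I therefore expect essentially the same contraction velocity in both genotypes. A purely neurogenic weakness should disappear in normal myotubes grown afresh and stimulated directly.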